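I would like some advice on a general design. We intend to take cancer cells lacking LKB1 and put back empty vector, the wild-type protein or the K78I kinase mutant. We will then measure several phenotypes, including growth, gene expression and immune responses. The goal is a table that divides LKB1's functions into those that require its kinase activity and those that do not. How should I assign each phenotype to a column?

Rescue data arise from everything the added protein can still do, which includes binding its partners and any catalysis that the mutation leaves behind. K78I reportedly retains about a tenth of wild-type activity. It can look null for growth while working in another assay, so your design could put a catalytic function in the kinase-independent column.

Add the inactive D194A allele as a fourth line. Transcriptionally, D194A cells lie nearer the knockout, while K78I cells lie nearer wild type. Match LKB1 protein levels, and blot every line for LKB1 and phospho-SIK beside wild-type lysate diluted into knockout lysate. A K78I signal above empty vector confirms residual activity, but keep D194A even if you see none, since weak activity can escape detection. Resolve poor expression or raised phospho-SIK in the D194A line first.

Then assign each phenotype that wild type rescues. If both mutants rescue, list it as supported for kinase independence. If a mutant fails, confirm its normal localization and partner binding. Then enter rescue by K78I alone as suggesting that residual activity suffices, and rescue by neither as suggesting that more activity is needed.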